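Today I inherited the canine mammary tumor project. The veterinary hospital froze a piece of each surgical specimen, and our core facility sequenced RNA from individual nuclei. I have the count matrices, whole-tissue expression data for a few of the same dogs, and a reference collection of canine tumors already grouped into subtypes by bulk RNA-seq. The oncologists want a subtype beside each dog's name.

My instinct is to add up every nucleus, but that won't reliably rebuild the tissue. Cell types differ in nuclear recovery and RNA content, so surplus fibroblasts could steer a tumor toward stroma-rich references. I'll pick out neoplastic nuclei using markers and inferred copy number, sum only their raw counts per tumor, and normalize and classify those profiles. Experience elsewhere is mixed, and dogs need their own validation, especially if stroma defines a subtype. I'll therefore build all-nuclei sums too and see which version better matches each dog's bulk data, where available.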